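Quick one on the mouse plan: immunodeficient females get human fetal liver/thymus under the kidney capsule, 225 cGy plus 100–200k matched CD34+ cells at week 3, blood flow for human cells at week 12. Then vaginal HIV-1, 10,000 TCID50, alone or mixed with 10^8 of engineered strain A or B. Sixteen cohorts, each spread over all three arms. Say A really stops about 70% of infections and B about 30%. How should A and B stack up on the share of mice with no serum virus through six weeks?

Reading a negative serum result as protection assumes that the animal could have been infected and that infection would reach the blood. For vaginal challenge, that requires human target cells in the genital mucosa, which blood flow cytometry measures only indirectly. Mice given a liver/thymus implant plus matched CD34+ cells generally do populate that tissue with human T cells and myeloid cells, so yours are the kind of animal this assay relies on. Six weeks is also normally long enough for an established infection to show in serum.

The main thing to weigh is that some cohorts may engraft poorly and stay negative whatever they receive. Because every cohort is spread over all three arms, those mice would raise the virus-free share in each arm. That narrows the gaps without favouring either strain. To erase the ranking, nearly all the mice would have to be insusceptible, or poor engrafters would have to be heavily concentrated in B. Neither is likely with sixteen split cohorts, and the week 12 flow data and virus-only arm would expose such a problem. As a rough illustration, if susceptible controls become infected 80% of the time but a quarter of all mice cannot be infected, the virus-free shares would be 82% for A, 58% for B and 40% for controls. The order is unchanged.

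So A should come out ahead of B, with virus alone last. If about 80% of controls become infected, expect roughly 76% virus-free with A, 44% with B and 20% with virus alone. The shares would be 70% and 30% only if every control became infected. In general, A's lead over B is 40 percentage points multiplied by the control infection rate, so calculate protection relative to the controls, stratifying by cohort.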